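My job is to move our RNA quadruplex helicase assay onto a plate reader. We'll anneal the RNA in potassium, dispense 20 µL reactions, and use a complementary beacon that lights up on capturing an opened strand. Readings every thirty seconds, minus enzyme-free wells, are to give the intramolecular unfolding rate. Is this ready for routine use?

The detector responds to a broader class than the one I care about, so other members of that class will pad the result. Iron assays do this to acid-etched nanoparticles, counting dissolved metal as though it were still particle.

My beacon would likewise count strands released from intermolecular quadruplexes. I don't know whether our RNA forms many, but they could generate all the fluorescence while the intramolecular fold sits intact. Enzyme-free wells can't correct for enzyme acting on the wrong substrate.

Before trusting plates, I'll run a native-gel time course with labelled RNA under matching conditions. I'll track both quadruplexes and duplex as fractions of the whole lane, measuring intramolecular unfolding by the proportional loss of its own band against trap alone. Unless that loss accounts for essentially all the duplex, we stay with gels.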